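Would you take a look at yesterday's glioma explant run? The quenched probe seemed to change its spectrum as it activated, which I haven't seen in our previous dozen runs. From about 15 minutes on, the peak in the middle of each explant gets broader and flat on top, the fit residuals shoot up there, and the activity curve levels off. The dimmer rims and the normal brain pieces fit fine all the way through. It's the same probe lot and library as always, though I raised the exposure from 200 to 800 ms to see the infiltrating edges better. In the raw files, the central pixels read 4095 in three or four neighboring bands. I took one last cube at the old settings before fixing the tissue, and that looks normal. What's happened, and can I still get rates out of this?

You saturated the camera. A reading of 4095 is the ceiling of a 12-bit detector, and at four times the exposure the bright centers reached it at about 15 minutes. Clipping flattens the peak, inflates the residuals and creates a false plateau. The normal cube at 200 ms confirms that the probe's spectrum hasn't changed.

You can still get rates. For each region, find the first frame in which any pixel reaches about 4000 in any band, and fit the initial slope using only earlier frames. Use the same window for centers, rims and normal brain when comparing them. To compare with previous runs, subtract the dark offset and divide by exposure time.

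If you need the later central time points, unmix again with the clipped bands omitted from both the data and the library. Test this by dropping the same bands from an unsaturated frame and checking that you recover the same amplitude. Your final 200 ms cube, dark-subtracted and multiplied by four, gives an independent endpoint check. Avoid simply discarding saturated pixels frame by frame, which biases the curve downward.

Next time, take both 200 and 800 ms cubes at each time point, using the short exposure for the centers and the long one for the infiltrating edges.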